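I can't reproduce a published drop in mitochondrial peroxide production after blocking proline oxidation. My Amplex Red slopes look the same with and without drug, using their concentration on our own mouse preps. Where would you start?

I'd first check that your preps oxidise proline and that the drug stops it. Measure respiration with 10 mM proline and ADP, then titrate the drug.

- If proline does nothing, your tissue may have little proline dehydrogenase. Try fresh liver or kidney.
- If respiration resists the drug, make fresh stock. Competitive inhibitors may need less proline, and irreversible ones need preincubation. Tissue may matter too: S-5-oxo-2-tetrahydrofurancarboxylic acid can inhibit in mouse liver yet barely affect kidney. If that's your drug, run liver alongside and try 10 mM tetrahydro-2-furoic acid, which works in both.
- If respiration falls, background may be hiding the peroxide change. Liver and kidney carboxylesterases convert Amplex Red without peroxide, so run a no-HRP control and try 100 µM PMSF. Confirm detection with a peroxide spike.

Then match the published ADP, rotenone and antimycin conditions, which strongly affect peroxide output. Include no-proline wells, because if proline doesn't raise the slope, there's no drop to find.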